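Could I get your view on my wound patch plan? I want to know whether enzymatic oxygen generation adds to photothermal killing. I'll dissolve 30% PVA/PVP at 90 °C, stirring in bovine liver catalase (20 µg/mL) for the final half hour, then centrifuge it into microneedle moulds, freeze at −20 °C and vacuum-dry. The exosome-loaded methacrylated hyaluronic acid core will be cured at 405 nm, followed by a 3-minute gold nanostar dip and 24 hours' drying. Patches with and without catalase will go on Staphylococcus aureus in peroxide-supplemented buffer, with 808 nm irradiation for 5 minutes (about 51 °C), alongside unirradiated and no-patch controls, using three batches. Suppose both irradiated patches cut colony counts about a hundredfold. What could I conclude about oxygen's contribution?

Equal killing only tells me about oxygen if the catalase patch actually makes some, so I'll follow the enzyme through the process. Could freezing, drying, 405 nm curing or the laser inactivate it? Each might cost some activity, but PVA/PVP tends to protect proteins during drying, and five minutes at 51 °C should leave much of it working. Catalase is so fast that partial losses would be tolerable.

The earlier mixing step is far harsher. Bovine liver catalase loses activity within minutes at around 60 °C, and here it spends thirty minutes in water at 90 °C. The dissolved polymer won't offer thirty degrees of protection, so I expect essentially complete, irreversible inactivation before moulding.

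I would therefore conclude nothing about oxygen's contribution, because both patches effectively lack catalase. The hundredfold kill would reflect photothermal heating in the presence of peroxide. I'd cool the polymer to about 30 °C or below before adding the enzyme, then confirm that finished patches consume peroxide and release oxygen, against enzyme-free patches. I'd do that check without bacteria, since S. aureus has its own catalase. In the repeat, I'd also include heat-inactivated enzyme and track peroxide, because active catalase removes an antibacterial agent while making oxygen.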